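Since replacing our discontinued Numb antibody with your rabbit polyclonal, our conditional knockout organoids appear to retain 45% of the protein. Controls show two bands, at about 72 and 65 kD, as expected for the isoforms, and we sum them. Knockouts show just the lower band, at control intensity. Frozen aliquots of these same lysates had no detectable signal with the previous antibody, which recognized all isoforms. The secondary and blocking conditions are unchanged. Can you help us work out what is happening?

The lower band is most likely an unrelated protein that our polyclonal recognizes. It is unchanged in the knockouts, and your previous antibody would have detected a surviving isoform or incomplete deletion, so your knockout looks sound.

To confirm, run control and knockout lysates farther on an 8% gel and compare ours with another pan-Numb antibody against a different epitope. Include a secondary-only strip to check that the band depends on our primary.

Meanwhile, stop summing the bands and report only the 72 kD signal, noting that it represents the longer isoforms. Diluting the primary further may help, but real 65 kD Numb could lie under the extra band, so use a knockout-validated monoclonal if you need total Numb. Please send us the blot and lot number so we can investigate.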